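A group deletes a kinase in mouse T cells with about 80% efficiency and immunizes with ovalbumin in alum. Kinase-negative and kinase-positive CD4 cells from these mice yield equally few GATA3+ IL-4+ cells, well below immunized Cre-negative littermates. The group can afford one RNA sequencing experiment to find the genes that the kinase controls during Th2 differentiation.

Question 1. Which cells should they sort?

They should sort mutant and wild-type donor cells from mixed bone marrow chimeras in which the wild-type cells respond well. To make these, they reconstitute irradiated CD45.1 hosts with equal parts CD45.2 mutant and CD45.1/CD45.2 wild-type marrow, then immunize after eight weeks or more. They exclude host cells, confirm deletion, and analyze the donors as pairs within each mouse.

Question 2. Why not sequence the two populations they already have?

Developing Th2 cells depend on one another's IL-4. With only a fifth of cells intact, even those may receive too little to differentiate. Comparing two uninduced populations would miss genes that need the kinase during induction. Equal mixing raises the intact fraction to 1 − (0.5 × 0.8), or 60%.

Question 3. What should they check before paying for libraries?

They should measure GATA3+ IL-4+ frequency per donor, because the IL-4 explanation has little direct support. Wild-type cells should approach the response in control-only chimeras, and if they do not, the mutant share needs lowering. Once they do, persistent mutant failure establishes an intrinsic defect worth sequencing, whereas recovery suggests an environmental one.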